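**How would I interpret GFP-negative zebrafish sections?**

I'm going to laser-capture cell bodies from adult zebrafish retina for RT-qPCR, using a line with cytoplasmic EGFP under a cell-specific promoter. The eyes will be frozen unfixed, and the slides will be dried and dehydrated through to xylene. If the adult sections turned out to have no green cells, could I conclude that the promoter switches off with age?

**Best answer:** Look at an adult eye fixed in paraformaldehyde before freezing, as dark capture slides alone cannot show that a promoter is off. In fresh-frozen mouse brain, air-drying followed by ethanol and xylene makes soluble GFP undetectable. Treat that as a risk to check in fish retina. If the fixed eye is also dark, investigate expression and imaging. If it glows, your preparation is losing the signal.

Next, embed an unfixed eye fresh and cut neighboring sections. Give one your normal treatment. Barely warm the other onto a precooled slide, keep it frozen, and move it quickly through 70%, 95% and 100% ethanol and xylene. Follow that whole procedure, which can leave mouse brain somata marked by tdTomato and, more diffusely, EGFP.

If your normal slide shows the cells, change nothing. If neither slide does despite good expression, pilot a nuclear reporter or a transmembrane fusion such as ChR2-YFP. If only the cold slide shows distinct cell bodies, keep your fish line and adopt that handling.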